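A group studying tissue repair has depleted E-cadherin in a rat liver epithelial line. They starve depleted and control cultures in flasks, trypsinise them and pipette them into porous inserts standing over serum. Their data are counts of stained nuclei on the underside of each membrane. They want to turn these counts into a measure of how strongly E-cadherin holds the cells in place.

Each count sums crossings by free cells and by cells joined to neighbours. In a simple model, free cells cross with probability p and joined cells with a lower probability q. If a fraction f of N controls is joined, their count is N[(1 − f)p + fq]. If depletion removes the restraint, depleted cells give Np, so:

Depleted/control = p/[(1 − f)p + fq].

Trypsin resets f to nearly zero, and sparse seeding keeps it there. The ratio then approaches one, however strong the restraint. You must therefore raise f before migration begins.

Seed washed cells at about 120,000 per cm² and starve them on the insert for 12 hours, without serum, insulin or IGF1 on either side. Move the undisturbed insert over 10% serum, fix after 6–24 hours according to the line's speed, and divide depleted by control counts.

The evidence comes from another protein in melanoma, and liver cells may respond differently to starvation. Stain a spare control insert at transfer to confirm that E-cadherin has reached the cell borders.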